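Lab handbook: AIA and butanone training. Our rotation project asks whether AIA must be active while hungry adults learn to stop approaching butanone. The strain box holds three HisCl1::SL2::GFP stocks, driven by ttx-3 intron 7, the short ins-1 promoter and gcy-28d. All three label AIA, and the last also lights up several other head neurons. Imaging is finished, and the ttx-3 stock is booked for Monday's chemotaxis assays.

Normal learning on Monday could wrongly dismiss AIA. Restricted silencing can miss its role, probably because other neurons cover for it.

1. Assay the gcy-28d stock too, since broader silencing can expose the defect. Score its labeled cells, because patterns vary between transgenes.
2. Condition food-deprived animals for 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine. Wash three times and assay without histamine, to confine silencing to training.
3. Test the odor-by-histamine interaction by two-way ANOVA. Require normal learning without histamine and normal attraction after histamine alone, to exclude general impairment.
4. In the defective broad line, express sense and antisense HisCl1 RNA from long ins-1 plasmids injected at equal concentrations. This is the decisive step, because restored learning implicates the spared AIA.
5. Target GFP likewise to check for spreading knockdown. ASI may also be affected and is hard to score.
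6. Report rescue as evidence for a circuit including AIA. Redundancy remains tentative, because restricted drivers might simply silence less strongly.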